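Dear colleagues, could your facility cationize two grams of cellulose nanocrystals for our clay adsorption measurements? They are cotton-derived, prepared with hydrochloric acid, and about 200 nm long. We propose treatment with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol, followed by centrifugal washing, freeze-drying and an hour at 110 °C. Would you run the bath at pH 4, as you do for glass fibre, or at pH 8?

Thank you for the request. The usual concern about heating nanocrystals is that sulfate groups promote degradation, but hydrolysis with hydrochloric acid introduces none.

My attention goes to the position of the wash. A treatment that relies on a final bake needs its reagent to stay in place until then. If the bath keeps that reagent soluble and slow to react, an intervening rinse can remove the intended coating along with the excess.

An acidic bath is chosen precisely because it keeps silanols from condensing quickly. That is probably why cellulose nanofibrils treated with your silane at pH 4, and washed before curing, retain only traces. Your crystals might likewise come back nearly bare, and you would underestimate how strongly cationic cellulose binds to clay. This is a suspicion, since the evidence comes from just one type of fibril.

We recommend pH 8, which gives those fibrils a charge that withstands washing. For your two grams, we would add 166 mL of 42 wt% methanolic silane to 666 mL water, adjust the pH and stir for two hours. We would then add the crystal suspension, keeping the solvent near 2:1 water/methanol, recheck the pH and allow 24 hours at room temperature before your workup.

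These conditions may also produce particles around 10 µm, so we would inspect the product by electron microscopy. Please send some untreated crystals too. We would release the batch only if an ethanol-washed portion showed a positive zeta potential and added alkyl infrared bands against that control.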